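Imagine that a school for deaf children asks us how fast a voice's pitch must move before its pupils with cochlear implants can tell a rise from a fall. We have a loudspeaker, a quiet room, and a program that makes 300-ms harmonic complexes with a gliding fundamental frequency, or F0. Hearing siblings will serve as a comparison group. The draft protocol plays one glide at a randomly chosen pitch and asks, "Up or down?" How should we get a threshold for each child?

Begin by changing the question. People judging a lone glide answer partly by how high it sounds. Roving the pitch makes height uninformative, yet they keep using it. Steep falls that begin far above the roved range get called "up", so accuracy can drop as the task supposedly gets easier. A fixed bias parameter cannot describe that.

An odd-one-out trial largely avoids the trouble. Pick a base F0 between 100 and 150 Hz. Make a rise and a fall with exactly the same endpoints, base and base × 2^(rate × duration), using octaves per second. Choose either at random as the reference, then play both in random order, with 300-ms silences. Ask which of the last two was unlike the first. Keep level roving to ±3 dB, or children will choose by loudness.

Train at 11 octaves/s to 80% correct over 20 trials. If several blocks fail, offer 21, but go no further, since you are leaving the range of temporal pitch. Next, shuffle rates that double from 0.17 to 11, ten trials for each rate and direction, and move the range to straddle the child's transition. Expect implanted pupils to need roughly 2.5 octaves/s, about five times what their siblings need. The evidence is slim and children vary widely, so let their own curves guide you.

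Fit separate Weibull functions of log rate for rising and falling targets, weighting by trial count. Because children often level off far short of perfection, use broad Gaussian priors: 50 ± 10% on the floor and 0 ± 30% on lapses. Convert the fitted accuracies with the inverse normal, z, giving d′ = z(P_rising) + z(P_falling). Report the rate at 0.77, and say so. Stricter criteria run into the plateau. If the curve never gets there, write "unmeasurable".

Finally, graph accuracy by base and by rate for each direction. Opposing slopes across bases, or a decline for steep falls, betray reliance on height. And remember that spotting a difference does not prove hearing a direction. If the school needs labeling, use up/down with these graphs and the same low criterion.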